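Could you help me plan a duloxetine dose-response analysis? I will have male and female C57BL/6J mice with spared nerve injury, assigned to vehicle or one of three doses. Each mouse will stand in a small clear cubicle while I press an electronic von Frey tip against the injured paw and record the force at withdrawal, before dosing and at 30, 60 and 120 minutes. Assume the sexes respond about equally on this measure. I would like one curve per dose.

One curve per dose, with both sexes included, suits this experiment. The deciding detail is that you record withdrawal force from a mouse that stays in one cubicle.

I would answer differently if your mice could escape stimulation of the injured paw by leaving a dark chamber for a lit one. With that readout, injured C57BL/6J males increasingly choose the light, while females may show no measurable increase, and a combined curve could understate the drug. Chamber preference plays no part in your thresholds, and your sexes respond alike.

Randomize doses within each sex and keep yourself blind to the assignments. Average the repeated presses at each time point so that every mouse supplies one value per time. Then fit a mixed model with dose, time and their interaction, adding sex and baseline threshold as covariates and a random intercept for mouse. Compare each dose with vehicle, adjusting for multiple comparisons.

Put the usual summaries by sex in a supplementary table, and present the pooled curves with confidence intervals as your main figure.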